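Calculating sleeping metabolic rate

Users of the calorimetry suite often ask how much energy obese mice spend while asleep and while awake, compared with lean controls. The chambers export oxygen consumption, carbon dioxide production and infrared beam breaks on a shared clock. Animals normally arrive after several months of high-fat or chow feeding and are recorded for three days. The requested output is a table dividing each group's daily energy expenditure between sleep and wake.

1. Obtain sleep labels from EEG/EMG recorded during calorimetry, because every table entry depends on them. Beam inactivity can lose the obese group's additional one to two hours of daily sleep and so misallocate energy between states. A 20, 30 or 50 second criterion does not fix the customary 40.
2. Monitor body weight, since tethers in nearly bare chambers can stall high-fat weight gain.
3. Correct gas readings for chamber delay and washout so that they align with the labels. Sum energy within each state for each mouse, then divide by time in that state to get its rate.
4. Without EEG, supply total expenditure and locomotor activity by phase and two-hour period. Explain that the sleep-wake split is unavailable, as diet can affect sleep and movement differently.
5. Before substituting another sensor, calculate its sleep total minus simultaneous EEG sleep for each mouse and phase. The gap between obese and lean mean errors must be minor relative to the expected difference. Check other strains and females this way too, because the evidence comes only from C57BL/6J males.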